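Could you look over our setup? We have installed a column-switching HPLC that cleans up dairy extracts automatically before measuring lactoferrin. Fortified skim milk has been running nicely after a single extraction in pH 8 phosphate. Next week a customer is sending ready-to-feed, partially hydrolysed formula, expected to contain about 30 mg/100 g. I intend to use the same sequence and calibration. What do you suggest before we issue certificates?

Online heparin trapping still depends on release and binding, so success with milk cannot validate formula. Laboratories get very different recoveries from hydrolysed products, and the explanation remains untested.

Spike each new product before preparation, extract twice in your buffer, warmed, and calculate 100 × (spiked − unspiked)/added. Keep that procedure if you reach 90%.

Otherwise, switch to phosphate with all of these: 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Hold it at pH 6.0, and consider three extractions at your low content. Binding should withstand the urea, but evidence is sparse, so confirm recovery on your trap.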